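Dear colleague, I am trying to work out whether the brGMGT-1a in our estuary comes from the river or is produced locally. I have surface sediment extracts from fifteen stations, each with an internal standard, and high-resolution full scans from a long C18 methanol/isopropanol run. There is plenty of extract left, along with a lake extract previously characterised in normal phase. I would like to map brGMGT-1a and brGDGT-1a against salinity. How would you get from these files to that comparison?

Your map will depend most on where you look for brGMGT-1a, so start immediately behind brGDGT-1a. It is tempting to look earlier, since the compound is late in normal phase and bridged isoprenoids come early on C18. Doing so could leave you with empty windows, or with a map of brGDGT-1b, which shares its formula.

First, mark brGDGT-1a in every file using m/z 1022.010. Overlay m/z 1019.994 and enlarge the following minute, tail included. I would expect a pair of maxima delayed by around 0.4 and 0.7 minutes. List any candidates elsewhere in the chromatogram too.

Use a tolerance of about 3 ppm throughout. With two carbon-13 atoms, brGMGT-1a sits just 9 ppm or so under brGDGT-1a, and a generous tolerance would mix the signals you want to compare.

Next, reinject to obtain fragment spectra for all the candidates. An unbridged brGDGT sheds a complete alkyl chain easily, while the bridged compound resists this. A promising retention time and an exact mass are insufficient without that evidence.

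Then put your lake extract through both separation modes, provided it contains brGMGTs, and compare the distributions. This also gives you the delays for your own gradient. My figures have a narrow basis in a single method, and your river stations could have a different isomer mixture and peak shape. Do not extend them to more methylated homologues without checking.

Finally, add the areas of both verified peaks, including [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ wherever they appear. Leave open which normal-phase isomers they represent. Normalise to the internal standard and sediment mass, treat brGDGT-1a likewise, and plot each against salinity.

You can then see whether the two lipids follow different seaward trends, which bears on their sources. Stating their true ratio would require response factors.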